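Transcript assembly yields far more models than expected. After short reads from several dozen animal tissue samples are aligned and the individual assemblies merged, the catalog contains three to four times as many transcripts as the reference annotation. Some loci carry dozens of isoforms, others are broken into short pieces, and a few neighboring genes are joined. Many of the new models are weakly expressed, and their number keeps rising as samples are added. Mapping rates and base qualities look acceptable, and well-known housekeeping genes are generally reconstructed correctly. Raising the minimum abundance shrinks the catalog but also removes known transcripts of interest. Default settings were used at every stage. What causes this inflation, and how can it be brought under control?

The likeliest cause is accumulated background. Each sample contributes its own unspliced pre-mRNA, rare splicing errors and misalignments, and permissive merging keeps them, so the catalog grows with every sample. Thin coverage fragments genes, while readthrough and spurious junctions join neighbors.

Run gffcompare against the reference first. Many intronic or retained-intron models (classes i, m and n) suggest pre-mRNA, while rare j models suggest splicing noise. Scattered single-exon u models suggest genomic DNA, and antisense copies call for a strandedness check. Count novel models per sample too, since a few poor libraries may supply most of them.

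Assuming StringTie, align with HISAT2 --dta and reassemble with the reference (-G), the correct strand flag and stricter settings, starting around -c 2.5, -j 3 and -f 0.05. Merge with -G, leaving out poor libraries, then requantify with -e.

Keep all reference transcripts and filter only the novel ones, which protects your weakly expressed genes. Require the same intron chain in at least two or three samples and about 1 TPM within a tissue, so that tissue-specific isoforms survive. Drop unsupported single-exon models and those bridging known genes.

Aligners also invent introns by splitting reads between nearby repeat copies, and these can recur across samples and pass those filters. Screen each BAM and the guide annotation with EASTR before reassembling, especially for rRNA-depleted libraries. Expect it to remove only part of the excess, and check for real junctions lost in tandem gene families.

If inflation persists, filter junctions with Portcullis or try TACO for merging. Long reads are better for resolving complex loci, and if you only need differential expression in a well-annotated species, simply quantify against the reference.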